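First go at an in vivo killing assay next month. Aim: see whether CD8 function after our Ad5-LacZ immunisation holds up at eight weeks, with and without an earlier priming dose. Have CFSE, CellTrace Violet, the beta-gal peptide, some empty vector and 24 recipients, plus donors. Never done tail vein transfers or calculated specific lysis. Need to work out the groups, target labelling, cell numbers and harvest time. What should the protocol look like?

Use four groups of six: LacZ twice, empty vector then LacZ, PBS then LacZ, and empty vector only. Space doses four weeks apart and assay eight weeks after the last, so check next month is feasible.

Judge the prime against PBS then LacZ. Prior empty Ad5 usually blunts CD8 responses, so that comparator would flatter the prime. The effect varies between labs, so check it by comparing those two groups.

Pulse half your syngeneic donor splenocytes with 1 µg/mL MHC-matched peptide for an hour at 37 °C, and wash thoroughly. Label pulsed cells with 5 µM CFSE and unpulsed with 5 µM Violet, serum-free, for 15 minutes. Quench, wash, mix equally, filter and inject 10 million total in 200 µL PBS. Budget eight donors, warm the tails and practise beforehand with a trainer.

Harvest spleens at 18 hours, or four if a pilot shows saturation. Percent specific lysis is 100 × (1 − R/R0), where R is each mouse's pulsed/unpulsed ratio and R0 the vector-only mean.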